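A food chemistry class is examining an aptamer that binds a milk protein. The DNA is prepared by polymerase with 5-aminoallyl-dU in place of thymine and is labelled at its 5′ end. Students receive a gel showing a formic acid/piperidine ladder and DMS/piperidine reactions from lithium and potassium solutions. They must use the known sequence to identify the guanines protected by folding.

**1. How do the bands arise?**

Chemical treatment makes certain residues susceptible to piperidine, and a break at position n leaves a labelled fragment n−1 nucleotides long. Ordinarily, formic acid reveals A and G, while DMS reveals G. Aminoallyl-dU (X) also cleaves in both, giving A+G+X and G+X patterns here.

**2. How should the bands be numbered?**

List the expected products with every X included, find a distinctive cluster, and work outward. Assign bands strong only in the ladder to A, and use the sequence to divide shared bands between G and X. Expecting gaps at X would displace subsequent assignments toward the 3′ end, with the error growing at each one.

**3. Does a persistent band beside a protected tract show an exposed guanine?**

It may be X, which says nothing about guanine N7 accessibility. Calculate 1 − (potassium / lithium) only at G, after background subtraction and normalisation to lane totals. Since evidence for X cleavage is slight, check doubtful bands against a thymine-containing copy, where they should vanish if they belong to X.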